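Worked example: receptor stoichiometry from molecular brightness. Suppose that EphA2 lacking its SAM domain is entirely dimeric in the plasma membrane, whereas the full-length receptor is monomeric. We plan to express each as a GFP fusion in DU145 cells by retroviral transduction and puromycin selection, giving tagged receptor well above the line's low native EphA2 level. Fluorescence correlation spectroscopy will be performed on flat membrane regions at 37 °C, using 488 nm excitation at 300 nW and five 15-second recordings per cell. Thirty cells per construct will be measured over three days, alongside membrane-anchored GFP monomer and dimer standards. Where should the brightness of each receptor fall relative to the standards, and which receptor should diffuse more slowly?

Molecular brightness is the photon count rate per independently diffusing particle, so it reports how many fluorescent GFPs travel together. Some GFP molecules are dark, which usually leaves a true dimer somewhat less than twice as bright as a monomer. The dimer standard shares this shortfall and is therefore the right comparison.

Native, untagged EphA2 could pair with the tagged deletion construct and produce dimers carrying only one GFP. With random pairing and fully fluorescent tags, apparent brightness is 1 + f times the monomer value, where f is the tagged fraction of receptors. Equal amounts of tagged and native receptor would give 1.5, which would be ambiguous, but an illustrative tenfold excess gives about 1.9. Here the tagged receptor is well in excess, and the native protein is full-length and presumed monomeric, so it may be a poor partner anyway. The effect should be small.

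Photobleaching could also dim slowly moving dimers. However, 300 nW is gentle excitation, and receptors cross the spot in roughly tens to a hundred milliseconds. Substantial bleaching is unlikely and would show as declining counts across the five recordings.

Full-length EphA2 should therefore fall near the monomer standard, and the SAM-deleted receptor should fall at or just below the dimer standard. The SAM-deleted dimer should diffuse more slowly, although probably by less than twofold, because membrane diffusion depends only weakly on size. Both receptors may move more slowly than the lipid-anchored type of standard because they span the membrane, so brightness is the firmer measure of stoichiometry.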